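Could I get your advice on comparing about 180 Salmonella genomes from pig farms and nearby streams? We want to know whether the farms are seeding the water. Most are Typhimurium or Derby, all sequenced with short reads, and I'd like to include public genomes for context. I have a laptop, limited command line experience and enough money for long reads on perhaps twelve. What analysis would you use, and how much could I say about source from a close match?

I'd use core genome MLST in EnteroBase to find clusters, then SNP analysis in Galaxy to examine those containing both farm and water isolates. Both are free and run in a browser.

1. Upload the reads to EnteroBase, checking its data release terms first. Aim for at least 30-fold coverage and assemblies of roughly 4.6 to 5.2 Mb.
2. Group isolates by serovar and sequence type, since Derby contains very distinct lineages. Shortlist links using the HC5 and HC10 clusters, which chain together genomes within five or ten alleles.
3. Add each cluster's nearest public genomes, plus regional livestock, wildlife and human isolates. Submitting to NCBI Pathogen Detection will find further neighbours.
4. Run Snippy on each cluster with a closely related reference, remove recombination with Gubbins, and use IQ-TREE for the tree and snp-dists for distances.
5. View the results in Microreact with dates and locations, noting which sites are upstream and downstream.

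Save the long reads until you have clusters. Spend them on a reference for each main cluster and on farm and stream pairs that may share resistance plasmids. If Galaxy proves awkward, cgMLST with NCBI's ready-made SNP trees is a reasonable substitute.

As a rough guide, a difference of five SNPs or fewer supports a recent shared source, while six to twenty needs more context. Neither proves direction. Farms may share piglet suppliers or feed, and pigs can acquire Salmonella from water. Be particularly cautious with monophasic Typhimurium ST34, where near matches occur without any direct link. The same goes for the occasional isolate matching the Typhimurium control strain ATCC 14028, whose descendants also occur in livestock and rivers. That match alone shows neither a farm link nor contamination, so ask which controls your laboratories use and reculture the sample before deciding.

The case becomes strong when stream isolates fall within one farm's diversity, are closer to it than to other farms or public genomes, and repeatedly appear downstream but not upstream. You could then call that farm the likely source. From a match alone, I'd write "consistent with a recent common source".

If you can still sample, collect upstream and downstream pairs after rain or slurry spreading, as these will add more than extra sequencing.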